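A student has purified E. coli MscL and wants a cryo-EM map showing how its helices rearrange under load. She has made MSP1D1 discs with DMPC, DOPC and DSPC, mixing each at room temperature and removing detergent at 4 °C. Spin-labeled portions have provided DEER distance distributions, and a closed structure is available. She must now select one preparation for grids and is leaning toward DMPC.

The scaffold fixes each disc's area, whereas a liposome's area adjusts to its lipid content. For disc area A, protein footprint Aₚ and N lipids per leaflet, each lipid must cover a = (A − Aₚ)/N. If its relaxed area is a₀, small strains give tension γ ≈ K(a − a₀)/a₀, where K is the stretching modulus.

Bulk thickness does not specify N. A high-melting lipid that loads poorly could therefore stretch and pull the channel outward. This explanation is unproven, but DSPC assembled cool does favor expanded MscL, while DMPC and DOPC leave it closed. DSPC is her leading candidate.

Expansion moves the labels, redistributing probability among distances. She should simulate the closed distribution Q and normalize it and each measurement P to total one. Their shared probability is summarized by Σ√(PQ), which equals one for identical distributions. The probability that must cross each bin boundary is the difference between cumulative distributions, so total displacement is Σ|F_P − F_Q|Δr for bin width Δr.

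She should image DSPC once repeat preparations show less overlap and more displacement than DOPC, then confirm flattening by classifying without symmetry.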